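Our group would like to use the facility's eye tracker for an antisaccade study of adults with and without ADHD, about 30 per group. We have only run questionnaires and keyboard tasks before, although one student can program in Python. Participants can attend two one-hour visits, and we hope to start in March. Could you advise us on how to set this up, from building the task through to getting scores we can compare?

Adapt the standard protocol of Antoniades and colleagues (2013) in PsychoPy, which uses Python and supports most trackers.

1. Apply for ethics approval and book tracker training now. Agree a medication policy, commonly 24 to 48 hours off stimulants with prescriber approval.
2. After practice, run 60 prosaccades, three blocks of 40 antisaccades, then 60 prosaccades, with targets 8 to 10 degrees left or right.
3. Record at 500 Hz or more with a chinrest, calibrating within 1 degree and marking target onset in the recording.
4. Score each first saccade over 2 degrees, excluding blinks and latencies under 80 ms.
5. Compare error rates and median correct latencies. Your sample can detect about 0.75 standard deviations. Error rates mix reflexive glances, rule lapses and response timing, so also plot accuracy against latency. Error timing varies between tasks, so check where each group's accuracy plateaus before calling later errors lapses.

One visit suffices, leaving the second for retesting. Pilot five people through to final scores by February.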